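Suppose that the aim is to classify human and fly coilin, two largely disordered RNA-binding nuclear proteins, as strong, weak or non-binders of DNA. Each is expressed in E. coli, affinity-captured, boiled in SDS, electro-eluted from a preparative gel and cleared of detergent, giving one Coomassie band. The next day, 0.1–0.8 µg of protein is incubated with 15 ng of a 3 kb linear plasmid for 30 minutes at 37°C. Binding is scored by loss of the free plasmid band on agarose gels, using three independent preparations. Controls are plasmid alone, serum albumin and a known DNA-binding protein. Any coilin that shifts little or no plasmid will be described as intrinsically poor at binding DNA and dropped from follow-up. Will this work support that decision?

A missing shift could mean that coilin cannot bind DNA, or that something in your preparation prevents it. Too little protein is an unlikely cause. Your 15 ng of plasmid is about 8 femtomoles, while 0.1–0.8 µg of a roughly 60 kDa protein is 2–13 picomoles. That gives hundreds of molecules or more per plasmid, enough for a reasonably strong binder to show itself.

Boiling in SDS could leave a folded domain damaged, and leftover detergent could mask positive charges. However, you remove the detergent, and disordered regions have little structure to recover. Coilin does have small folded regions, so this limits the word "intrinsically", but it would not readily erase binding by flexible, basic stretches.

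Those stretches could already be occupied, though. An RNA-binding protein made in E. coli is likely to carry bacterial RNA through affinity capture. SDS separates the two, but RNA largely survives brief boiling and also runs toward the positive electrode. Fragments that migrate into your gel slice would be electro-eluted with coilin and could rebind once the detergent is gone. Coomassie would not reveal them. Just 2% RNA by mass in 0.8 µg of protein is 16 ng, matching your plasmid, and heavier contamination with a preferred ligand could suppress the shift. If the two coilins carry different amounts, you could even see a false species difference. Independent preparations would repeat the problem, and none of your controls would expose it.

As it stands, then, the work would not justify dropping either protein. I consider masking by RNA a substantial risk, though not a certainty. Split each preparation and compare RNase-treated with mock-treated protein in the binding assay, including an RNase-only lane because RNase A can itself bind DNA. Also run both portions without plasmid on a gel with a sensitive nucleic acid stain to confirm that any RNA has gone. Classify each coilin from the RNA-free material, describing a remaining negative as poor binding under these conditions.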